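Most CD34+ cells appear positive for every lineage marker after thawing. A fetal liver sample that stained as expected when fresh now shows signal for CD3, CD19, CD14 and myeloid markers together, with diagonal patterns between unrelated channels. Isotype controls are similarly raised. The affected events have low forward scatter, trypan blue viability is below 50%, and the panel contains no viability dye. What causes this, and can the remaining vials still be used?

This is almost certainly nonspecific staining of dead and dying cells. They take up antibodies indiscriminately and are more autofluorescent, which explains the diagonals, raised isotypes and low forward scatter. The remaining vials are probably usable with a gentler thaw and a viability dye.

Thaw one quickly at 37 °C, then add about 10 mL of warm medium dropwise, containing 10 to 20% serum and 100 µg/mL DNase I. Avoid EDTA at this stage because it inhibits DNase. Spin at 300 g for 10 minutes, wash, filter, Fc block and stain cold. Add DAPI or 7-AAD before acquisition, or use a fixable dye in protein-free PBS before the antibodies.

Gate live singlets before CD34, and the diagonals should disappear. If they persist, check compensation with single stains and spin the antibodies to remove aggregates. Excluding low forward scatter events in your existing file gives a quick preview, but isn't reliable enough for reporting.

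If viability stays below 50%, sort live cells or use a dead cell removal kit, and budget for at least twice the starting material. A second poor thaw points to freezing or storage, so check those records. The survivors may suit sorting or culture, but their subset frequencies shouldn't be compared directly with fresh samples because cell types die unequally.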